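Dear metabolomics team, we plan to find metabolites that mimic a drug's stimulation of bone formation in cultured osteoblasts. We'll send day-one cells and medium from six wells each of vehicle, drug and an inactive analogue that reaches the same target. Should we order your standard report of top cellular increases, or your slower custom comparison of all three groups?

Thanks for asking first. The standard report equates abundance at one site with importance, and anything cleared rapidly from that site will be undervalued. Plant biologists see something similar when a tagged protein delivers plenty of RNA into an organelle but is scarcely found there itself, possibly because it is destroyed or sent out again.

Your osteoblasts might similarly make a signal without retaining it, and the report would omit it. In fat cells, a metabolite lowered by a drug can reproduce the drug's effect, possibly because it is exported. Whether bone cells do this needs testing.

Please order the custom comparison. We'll keep significant changes in either direction, and lead with those where the drug differs from both controls and the analogue matches vehicle. We'll then measure each in the raw medium data by mass and retention time, with no minimum intensity, promoting any that rise. Test those exact molecules across doses for mineralisation and viability.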